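Pin down the wrong part of a model, and the error moves into the parts left loose. I've been reading about surgical microscopes, where leaked lamp light tilts the spectral background upward. Fits that permit only a downward tilt become less certain and probably underestimate weak tumour fluorescence.

Then came population genetics. A model restricted to one range expansion, when shown DNA bearing traces of two, tends to date whichever dominates. It can still pass its fit test, so nothing warns the analyst that an event is missing.

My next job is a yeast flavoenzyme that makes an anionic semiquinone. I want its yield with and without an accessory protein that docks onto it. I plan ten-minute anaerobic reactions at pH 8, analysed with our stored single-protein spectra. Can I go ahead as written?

I too am declaring a component's shape in advance, so the amounts must soak up any mistake. My stored spectra are the prescribed tilt or the lone expansion. If docking dims the radical, I'll undercount it and shortchange the accessory protein, perhaps with tidy residuals.

The plan needs additions. Semiquinone absorbance can fall on binding even when yield climbs, though nobody has told me whether this enzyme behaves so. I'll mix preformed radical with accessory protein, without extra reductant, and see whether the spectrum equals the dilution-corrected sum of its parts. I'll also freeze both reactions and take their yields from calibrated electron paramagnetic resonance.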